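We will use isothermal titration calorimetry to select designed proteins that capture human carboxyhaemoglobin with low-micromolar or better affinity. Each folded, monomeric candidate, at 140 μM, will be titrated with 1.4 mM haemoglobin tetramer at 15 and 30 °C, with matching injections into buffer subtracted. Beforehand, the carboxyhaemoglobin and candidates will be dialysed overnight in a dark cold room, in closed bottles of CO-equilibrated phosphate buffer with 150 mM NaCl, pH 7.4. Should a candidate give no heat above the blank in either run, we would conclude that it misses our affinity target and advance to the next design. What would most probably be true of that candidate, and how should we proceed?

The first thing to settle is whether a binder you want could be too faint to see. With 140 μM candidate and a dissociation constant of 1 to 10 μM, the cell concentration is 14 to 140 times that constant, so most of the haemoglobin in the early injections would bind. Even a modest enthalpy should be visible. Binding enthalpy can pass through zero, but protein interfaces usually have enough heat capacity change that silence at both 15 and 30 °C is unlikely.

Haemoglobin is not quite a simple titrant, though, because liganded tetramers dissociate into dimers on dilution. Your syringe is overwhelmingly tetrameric, and the first full injection already takes the cell above the roughly micromolar dissociation constant, so that heat should be small and largely reproduced in the blank. What if a design recognises a surface exposed only on dimers? Free dimer would still reach micromolar levels, and a tight binder would pull the equilibrium over, which should also produce heat.

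The syringe holds about 90 mg/mL protein, so viscosity and dilution heat deserve a thought. Haemoglobin is comfortably soluble there, shared dialysis with 150 mM salt limits buffer mismatch, and your blank measures the dilution. Provided it is reproducible, it should not conceal binding by this much candidate. Nor do I expect the target to have changed state, since cold, darkness and closed bottles of CO-equilibrated buffer protect against ligand loss and oxidation.

None of these gives me a convincing way to hide a good binder in both runs. A silent candidate most probably binds more weakly than your target or not at all under these conditions. I would record it as a miss, with fairly high confidence, and advance to the next design.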